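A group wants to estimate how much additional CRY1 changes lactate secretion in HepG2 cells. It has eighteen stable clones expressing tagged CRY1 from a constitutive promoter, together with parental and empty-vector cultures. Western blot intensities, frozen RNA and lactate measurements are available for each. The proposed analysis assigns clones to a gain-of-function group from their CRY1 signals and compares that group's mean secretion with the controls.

The estimate depends on correct group assignment, so begin with what determines a band's intensity. At steady state, synthesis equals loss:

P = tM/k.

Here P is total CRY1 protein, M is its total mRNA, t is the average translation rate per message, and k is the degradation rate constant. Using the subscript 0 for parental cells gives

P/P₀ = (M/M₀)(t/t₀)/(k/k₀).

Protein follows mRNA if t and k stay fixed. However, CRY1 inhibits CLOCK-BMAL1, which removes part of the endogenous contribution to M and depletes the PER proteins that protect CRY1, potentially raising k. Whenever degradation rises by a larger factor than synthesis, P falls below P₀, even with tenfold more message. Repression can still strengthen, possibly because CRY1 represses more effectively with less PER.

Grouping by P could thus exclude active clones, and regressing lactate on P could even give the wrong sign. Assign groups by activity instead.

1. Admit every clone showing full-length tagged protein, at any intensity.
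2. Quantify tagged, endogenous and summed CRY1 from equal loads, for description only. If the sum is low, check total mRNA for silencing and consider epitope masking.
3. Measure DBP in matched culture formats against a stable, nonglycolytic reference. With ΔCt = Ct(DBP) − Ct(reference), relative expression is 2^(−ΔΔCt), where ΔΔCt = ΔCt(clone) − ΔCt(parental).
4. Seek supporting decreases in PER1 and PER2 and an increase in BMAL1.
5. With lactate values hidden, assign clones whose repression reproducibly exceeds control variation to the increased-activity group.
6. Subtract mean empty-vector secretion per cell from that group's mean, treating each independent clone as one replicate.

This derivation shows that a decrease is possible without predicting its size. Supporting evidence is sparse, and the change in k is a hypothesis that a half-life measurement in several clones could test.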